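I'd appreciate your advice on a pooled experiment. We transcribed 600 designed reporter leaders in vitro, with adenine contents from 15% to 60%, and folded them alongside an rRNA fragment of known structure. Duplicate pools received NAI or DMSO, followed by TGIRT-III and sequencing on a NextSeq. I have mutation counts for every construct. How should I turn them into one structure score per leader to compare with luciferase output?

A simple mean reactivity could end up tracking adenine content. With NAI and TGIRT-III, A can gain fewer mutations than any other base, despite its reputation as a strong SHAPE responder. Your A-rich designs would then score as too folded.

Start with positions covered by at least 1,000 reads in both treated and DMSO pools, and subtract the DMSO rate from the treated rate. Before any normalization, divide adenine's mean increase by that of the remaining bases, separately for each duplicate. Next, make the same comparison at accessible, unpaired positions in your rRNA fragment. A shortfall there points to the assay. Do this even if the profiles look sensible, since the expectation rests on one protocol and its size in your buffer is unknown.

If adenine is weak but still separates loops from helices, try scaling each base separately. If it cannot separate them, drop its folding constraints. Retain a change only if the reference structure is recovered better. Finally, check that any relationship with luciferase survives scoring without adenines.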